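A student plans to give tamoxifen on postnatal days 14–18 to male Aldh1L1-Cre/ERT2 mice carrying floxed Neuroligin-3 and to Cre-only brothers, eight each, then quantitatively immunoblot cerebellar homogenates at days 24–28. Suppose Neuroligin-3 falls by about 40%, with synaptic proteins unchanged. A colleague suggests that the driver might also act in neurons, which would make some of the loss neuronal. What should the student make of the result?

For neuronal recombination to explain much of a 40% loss, it would have to affect a substantial share of the neurons expressing Neuroligin-3. Aldh1L1-Cre/ERT2 is strongly astrocyte-selective, and by days 14–18 cerebellar neurogenesis is nearly complete, leaving little opportunity for recombined progenitors to produce neurons. Occasional recombined neurons would barely register in a homogenate, and the brothers control for Cre and tamoxifen.

The student should conclude that astrocytes, including Bergmann glia, supply roughly 40% of cerebellar Neuroligin-3 at this age, possibly more if deletion or protein turnover was incomplete. Removing that pool leaves the levels of the measured synaptic proteins unchanged.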